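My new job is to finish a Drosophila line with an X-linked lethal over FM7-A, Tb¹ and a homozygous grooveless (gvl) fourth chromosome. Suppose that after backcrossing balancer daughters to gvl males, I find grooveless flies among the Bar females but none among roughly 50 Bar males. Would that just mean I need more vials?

I'd expect about half those males to be grooveless, so chance won't explain it. That pattern tells me to assume the X;4 translocation known in this balancer. Its essential X tip rides on an unmarked fourth, and a Bar male with two gvl fourths lacks the tip and dies. His sisters have a normal X to cover the loss. More vials would leave the same gap. I'll first try rebalancing the lethal over another X balancer, allowing a few generations and replacing both fourths so the hidden piece doesn't follow along.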